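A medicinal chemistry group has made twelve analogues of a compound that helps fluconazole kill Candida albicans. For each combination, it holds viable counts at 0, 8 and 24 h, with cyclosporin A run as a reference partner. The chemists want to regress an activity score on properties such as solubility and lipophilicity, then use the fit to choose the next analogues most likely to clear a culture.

The regression will favour whatever the score rewards, so derive the score first.

As a simple model, let the log₁₀ viable count fall at rate k until hour t, then rise at rate g. At 72 h,

log₁₀N₀ − log₁₀N₇₂ = kt − g(72 − t).

First-day counts mainly estimate k and leave later growth unknown. Analogues with equal k can therefore finish several logs apart. Cyclosporin itself can permit regrowth by the third day, so scoring speed against it could steer synthesis towards temporary killing.

Measure the left side directly. Restart replicate cultures near 10⁵ cells/ml with untreated and single-drug controls. Plate washed cells on drug-free agar at 0, 24, 48 and 72 h, using 100 µl undiluted and a wide range of dilutions. Use 72 h net kill as the score.

Empty plates give only a lower bound of about four logs, so retest those tied analogues at lower doses before interpreting differences. Regrowth is sparsely documented across compounds, so inspect each curve and extend any that could change the order.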